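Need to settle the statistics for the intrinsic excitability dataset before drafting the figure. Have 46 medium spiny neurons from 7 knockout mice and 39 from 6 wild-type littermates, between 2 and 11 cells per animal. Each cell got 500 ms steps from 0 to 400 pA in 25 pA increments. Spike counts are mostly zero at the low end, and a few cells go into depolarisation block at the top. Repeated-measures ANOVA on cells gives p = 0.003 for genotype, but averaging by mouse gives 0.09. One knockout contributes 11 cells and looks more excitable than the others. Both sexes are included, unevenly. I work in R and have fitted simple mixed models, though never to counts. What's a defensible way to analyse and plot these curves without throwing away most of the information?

I'd fit a negative binomial mixed model with cells nested in mice. Your ANOVA treats cells as independent, so 0.003 is probably optimistic, and the answer may stay nearer 0.09 because you have 13 animals.

With glmmTMB and splines loaded, unique cell IDs and current scaled as z, start with:

`glmmTMB(spikes ~ genotype * ns(z, 3) + sex + (1 | mouse) + (1 + z | cell), family = nbinom2, data = d)`

- Test genotype and its interaction together against a model lacking both. Use a parametric bootstrap, since standard tests are optimistic with few mice.
- Check residuals with DHARMa. Spike counts are often underdispersed, in which case switch to compois. Zeros below rheobase rarely need zero inflation.
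- Drop steps where no cell fires. Keep depolarisation block in, since the spline can bend, and report its frequency by genotype.
- Retain the 11-cell mouse, then refit leaving out each animal in turn to show its influence.

If fitting fails, simplify the cell term to an intercept, or analyse total spikes per cell with a mouse random intercept and Kenward-Roger tests. Rheobase makes a useful secondary measure.

Plot thin lines for mouse means beneath the genotype curves and 95% intervals from emmeans. Beside that, show total spikes per cell grouped by mouse, and report the effect size with its interval.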